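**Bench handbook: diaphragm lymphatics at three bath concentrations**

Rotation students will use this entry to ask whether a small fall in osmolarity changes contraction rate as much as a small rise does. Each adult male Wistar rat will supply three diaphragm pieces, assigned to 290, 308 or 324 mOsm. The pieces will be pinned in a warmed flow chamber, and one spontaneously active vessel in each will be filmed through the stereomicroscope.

1. **Take mannitol from the shelf, and never substitute sorbitol.** This choice matters most. Sorbitol slows these vessels in proportion to its dose, or at least increasingly with it, without any osmotic change. Expect to lose about half the rate within 10 minutes if it replaces 33 mM glucose.

2. **Mix one base for all three groups.** Use, in mM, 119 NaCl, 5 KCl, 25 HEPES, 2 CaCl2, 2 MgCl2 and 16.5 glucose, at pH 7.4 and 37°C. A shared base keeps salts and glucose out of the comparison.

3. **Settle the glucose level before the main series.** Mouse popliteal lymphatics beat more slowly in 23 mM glucose than in 5 mM, and our 16.5 mM is not established as neutral in diaphragm. Compare it with about 5 mM. Keep it if the rates match. Otherwise reduce it, restore the target osmolarities and revalidate the recipe.

4. **Add the mannitol and read each bottle on the osmometer.** Use 1 mM for 290 mOsm, 16.5 mM for the 308 mOsm control and 33 mM for 324 mOsm. Do not make the dilute bath by withholding NaCl, which almost arrests contractions at 290 mOsm.

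5. **Start a timer when the piece first touches mannitol.** The control bath contains it, so equilibration counts. That bath largely preserves frequency for about 20 minutes, after which limited bench experience points to inconsistent rates.

6. **Film five minutes of baseline, then switch once.** Giving each piece a single solution avoids carryover and keeps the run short. Switch the control piece to fresh 308 mOsm buffer so that it captures drift and handling effects.

7. **Score peak and late frequency.** Compare each with the piece's own baseline and the time-matched control, because the initial response need not persist. To align the groups, equilibrate until minute 4, switch at minute 9 and stop filming at minute 19.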